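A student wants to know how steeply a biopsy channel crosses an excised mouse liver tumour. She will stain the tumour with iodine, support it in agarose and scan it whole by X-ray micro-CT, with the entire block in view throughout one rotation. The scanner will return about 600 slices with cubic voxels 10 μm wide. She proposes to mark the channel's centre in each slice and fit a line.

**1. Which feature of the acquisition matters most?**

The tumour is scanned in one piece. All its slices are computed from the same set of projections, so they share one coordinate frame from the outset.

**2. When would a line through slice centres be misleading, and is this such a case?**

It misleads when the slices have shifted relative to each other. TissueCyte 2000 serial two-photon stacks of tumours in agarose wander sideways by up to a few hundred microns from end to end, which can pass for a real slope. The cutting strokes might be responsible, or the separate assembly of each plane from tiles. Those blocks need embedded spherical beads as position references. Her scan involves neither cutting nor tiling, so whichever explanation is right, she needs no beads.

**3. How should she obtain the angle?**

She should express the centres in microns and fit x = az + c and y = bz + e, where z is depth. The angle from the scan axis is arctan √(a² + b²). She can go ahead with her line fit and report that value.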